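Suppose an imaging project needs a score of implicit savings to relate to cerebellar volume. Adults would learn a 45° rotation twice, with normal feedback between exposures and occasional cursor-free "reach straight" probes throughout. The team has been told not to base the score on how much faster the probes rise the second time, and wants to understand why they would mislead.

**Why would probes rise faster?** In adult reaching they can gain slightly while the aftereffect shrinks, though the gain rests on borderline, after-the-fact evidence. Its cause is unsettled: lingering aim, leftover adaptation or savings in another implicit process.

**Why isn't the aftereffect difference enough?** Washout feedback itself suppresses later adaptation, so a drop need not reflect prior exposure.

**What should be related to cerebellar volume?** Use the change between two clamped-feedback exposures, where cursor direction is independent of the hand. End each with a no-feedback aftereffect block, and include first-exposure controls given matched normal-feedback practice.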